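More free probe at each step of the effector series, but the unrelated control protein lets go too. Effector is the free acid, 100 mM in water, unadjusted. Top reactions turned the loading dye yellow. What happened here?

You almost certainly acidified the reactions. Bromophenol blue turns yellow between about pH 4.6 and 3, so the free acid overwhelmed your buffer. That can disrupt either protein, and this series tells you nothing yet about specific release.

Remake the stock, bringing it to your binding buffer's pH with NaOH or KOH before making up the volume. Use 50 mM HEPES or Tris in the reactions, and spot a mock top reaction on pH paper. Neutralizing adds one or more equivalents of cation, so balance that across the series with NaCl or KCl.

Repeat with both proteins. If only your regulator lets go, the effect is probably real. If both still do, suspect ionic strength or, if the effector binds metals, magnesium chelation, and try a lower range alongside a similar inactive acid.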